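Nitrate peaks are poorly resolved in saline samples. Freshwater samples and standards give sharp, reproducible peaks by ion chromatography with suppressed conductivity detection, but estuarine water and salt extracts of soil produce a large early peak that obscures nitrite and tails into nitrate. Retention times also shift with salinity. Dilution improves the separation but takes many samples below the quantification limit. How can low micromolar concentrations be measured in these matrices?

The simplest solution is to switch to colorimetry. The early peak is chloride, which overloads the column and causes both the tailing and the retention shifts. Measure nitrite with the Griess reaction at 540 nm, then nitrate plus nitrite after vanadium(III) chloride reduction, and obtain nitrate by difference. Reduction takes about 30 to 60 minutes at 60 °C, or overnight at room temperature. A 1 cm cuvette typically reaches about 1 µM. For lower concentrations or large batches, use an autoanalyzer with cadmium reduction.

To stay with chromatography, add UV detection at about 210 to 220 nm, where both ions absorb strongly and chloride barely does. Pair it with a high-capacity column, and check separation from bromide, which also absorbs.

If conductivity is the only option, remove chloride with a silver cartridge followed by a sodium-form cartridge to trap dissolved silver. This suits estuarine water, but 2 M KCl quickly exhausts the cartridges. Check nitrite recovery through them.

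Whichever method you use, match the standards to the sample salinity or extractant, and confirm 90 to 110% recovery of a 5 µM spike in the saltiest samples. Run full procedural blanks, because KCl and filters can contribute more nitrate than the sample. Where exchangeable ammonium is not needed, extracting with water or 10 mM calcium chloride greatly reduces the problem for most soils.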